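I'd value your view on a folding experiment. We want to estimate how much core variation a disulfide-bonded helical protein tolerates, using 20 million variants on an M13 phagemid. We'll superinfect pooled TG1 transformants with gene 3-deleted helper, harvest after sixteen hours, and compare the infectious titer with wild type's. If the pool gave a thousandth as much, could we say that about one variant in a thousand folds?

Your calculation treats a pooled output as the sum of independent contributions, although the contributors share a flask and can infect one another. Once one member can reduce what the others make, a small total no longer implies that few are capable.

Phagemids encoding harmful core variants may enter other TG1 cells through their pili, and shut down producers of perfectly good protein. That is one possible reason why superinfected libraries can give titers several logs below the parent's. You could therefore badly underestimate the core's tolerance. To test independence, superinfect an equal mixture of wild-type and library cells. It should give about half the wild-type titer if they don't interact, and far less if the library suppresses its neighbours.

For the experiment itself, package in an F-negative strain, which closes that entry route. Clone in TG1 without helper, purify the pooled plasmid, and electroporate it into DH5alpha previously transformed with the helper genome. Obtain 60 million transformants and grow them overnight at 32°C, selecting for both plasmids. Even a normal titer won't establish folding, so measure that separately, for example by selection on a conformation-specific ligand. Bring TG1 back only to titer the phage and recover those that bind.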